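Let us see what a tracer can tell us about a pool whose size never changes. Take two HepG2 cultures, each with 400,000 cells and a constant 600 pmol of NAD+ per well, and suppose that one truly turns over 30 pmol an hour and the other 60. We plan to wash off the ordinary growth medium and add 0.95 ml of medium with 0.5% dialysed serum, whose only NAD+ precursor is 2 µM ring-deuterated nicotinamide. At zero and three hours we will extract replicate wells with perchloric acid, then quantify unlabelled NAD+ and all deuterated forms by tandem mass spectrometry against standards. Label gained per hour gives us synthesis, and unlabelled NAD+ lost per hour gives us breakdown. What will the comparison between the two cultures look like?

We can start with the ideal numbers. In three hours the cultures make and destroy 90 and 180 pmol, or 15% and 30% of their pools. They share the same medium, extraction and standards, so common recovery errors cancel in the ratio. What we need to examine are errors that grow with turnover itself.

First, some newly labelled NAD+ is broken down before we harvest. For a well-mixed pool, the label present is 600 × (1 − exp(−kt)), with k equal to 0.05 or 0.10 per hour. That gives about 84 and 156 pmol, or apparent rates of 28 and 52 pmol an hour. The faster culture is underestimated more, so the error does not quite cancel, but the ratio only slips to 1.86.

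Second, breakdown releases unlabelled nicotinamide, which can be salvaged. We supply 1,900 pmol of tracer, against roughly 84 and 156 pmol released. Nicotinamide exchanges readily across the membrane, so the average dilution over the experiment should be roughly 2% and 4%, and the tracer is nowhere near exhausted. To erase the contrast, the faster culture would have to recapture much of its own nicotinamide before it mixed, which we have little reason to expect.

Third, redox cycling can remove deuterium from position 4 of the ring, perhaps at different rates in the two cultures. That would matter if we followed only one labelled mass, but we count all deuterated forms, so those molecules stay in our total.

We should therefore see roughly 80 versus 150 pmol of label gained, with matching losses of unlabelled NAD+ and totals steady at 600 pmol. Synthesis and breakdown will each read about 27 versus 50 pmol an hour, a ratio near 1.8. The tracer reveals the nearly twofold difference that pool size hides, and using k = −ln(fraction unlabelled)/3 h removes most of the small shortfall.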